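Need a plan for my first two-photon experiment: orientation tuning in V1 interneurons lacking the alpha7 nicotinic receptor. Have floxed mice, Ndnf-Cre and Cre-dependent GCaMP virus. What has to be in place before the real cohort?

You chiefly need validated deletion, matched controls and a working pilot.

1. Breed Cre-positive flox/flox and Cre-positive wild-type littermates, since both need Cre for GCaMP expression.
2. Confirm loss in labeled cells using the floxed exon's RNA or choline-evoked currents. Alpha7 antibodies are unreliable. Score cells individually against controls, since some drivers label cells without deleting both copies. If many escape, expect a diluted effect and plan more mice.
3. With animal approval in place, pilot three mice. Inject about 100 nL per site, 100 to 200 microns deep, fit a window, and wait three weeks.
4. Habituate to head fixation, map V1, and image layer 1 at 920 nm.
5. Show 12 randomized grating directions, 15 repeats each, verifying timing by photodiode. Record pupil and running, which strongly modulate these cells.

Ndnf cells are often broadly tuned, so use pilot variability to set mouse numbers, and analyze blind.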